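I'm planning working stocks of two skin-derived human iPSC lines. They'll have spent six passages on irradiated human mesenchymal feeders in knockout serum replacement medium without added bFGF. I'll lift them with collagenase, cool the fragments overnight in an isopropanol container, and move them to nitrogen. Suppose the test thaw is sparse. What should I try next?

Look at the step that's meant to be protective. When a safeguard is borrowed from another system, people tend to answer failure with more of it, although it may be what limits them. For you, that would mean bigger fragments and a helping of growth factor, and you could lose more colonies while blaming the freezer.

On your feeders, Accutase single cells recover better than collagenase clumps, without needing ROCK inhibitor. Few individual cells survive, but their numbers probably make up for it. Added bFGF lowers recovery as its dose rises, so keep it out throughout.

Give each rinsed six-well culture 1 ml of Accutase for roughly nine minutes at 37°C. Disperse gently, add 4 ml of medium, strain, and spin at 200 × g for five minutes. Freeze one well per vial. The evidence is limited, so compare colony yield with a matched clump vial, and check markers and karyotype before making the stocks.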